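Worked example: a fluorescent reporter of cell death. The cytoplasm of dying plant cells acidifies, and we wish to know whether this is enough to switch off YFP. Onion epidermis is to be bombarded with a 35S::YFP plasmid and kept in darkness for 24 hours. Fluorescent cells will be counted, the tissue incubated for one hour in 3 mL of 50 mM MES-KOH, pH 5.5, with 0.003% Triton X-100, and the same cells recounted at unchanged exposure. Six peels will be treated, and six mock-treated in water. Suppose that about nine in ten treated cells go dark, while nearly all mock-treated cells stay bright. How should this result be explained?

YFP fluoresces when its chromophore is deprotonated. Common variants have a pKa of roughly 5.7 to 7, with conventional EYFP near the upper end. Moving EYFP from a cytoplasmic pH of about 7.3 to 5.5 should therefore remove around nine tenths or more of its signal, enough for cells to be scored as dark at fixed exposure. The trace of detergent helps protons cross the membrane, and 3 mL of buffer far exceeds the buffering capacity of a peel.

Because the mock is water, the buffer's concentration might be responsible instead of its acidity. However, this solution is only about 60 mOsm, with roughly 10 mM potassium, well below the cytoplasm's own solute levels. It would neither plasmolyse the cells nor disturb such a stable protein. YFP is sensitive to halides, but MES adjusted with KOH supplies none, and comparable buffer concentrations are routinely compatible with fluorescence.

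Triton could also let YFP leak away. That would require most cells to lose most of a 27 kDa protein within an hour. At 0.003%, about a fifth of its critical micelle concentration, Triton is much more likely to increase small-ion permeability than to extract protein on that scale.

The result is best explained by cytoplasmic acidification protonating the chromophore, so acidification to about pH 5.5 is sufficient to switch off this YFP. The few bright survivors probably equilibrated incompletely or began with more protein. Recovery in neutral buffer would be a convenient confirmation. Darkness itself reports low pH and need not mean that these cells have died.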